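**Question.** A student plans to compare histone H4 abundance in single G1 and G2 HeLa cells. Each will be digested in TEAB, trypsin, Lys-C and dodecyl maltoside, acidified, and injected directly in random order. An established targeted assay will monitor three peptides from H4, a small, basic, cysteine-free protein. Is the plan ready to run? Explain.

**Model answer.** Instrument drift could mimic a difference between groups, but randomization guards against it.

The digest includes no reduction, and residues left cross-linked or oxidized can give peptides unexpected masses. This probably explains why one-well digests can miss cysteine peptides. For proteome-wide work, dithiothreitol in the mix followed by acid, without alkylation, can recover them, although mixed results among laboratories call for a local comparison before adopting it.

That loss requires a cysteine. H4 has none, so its peptides can neither form disulfides nor be tethered by one nearby. Recovering peptides from other proteins would add nothing to this assay. The student should run the plan as written.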